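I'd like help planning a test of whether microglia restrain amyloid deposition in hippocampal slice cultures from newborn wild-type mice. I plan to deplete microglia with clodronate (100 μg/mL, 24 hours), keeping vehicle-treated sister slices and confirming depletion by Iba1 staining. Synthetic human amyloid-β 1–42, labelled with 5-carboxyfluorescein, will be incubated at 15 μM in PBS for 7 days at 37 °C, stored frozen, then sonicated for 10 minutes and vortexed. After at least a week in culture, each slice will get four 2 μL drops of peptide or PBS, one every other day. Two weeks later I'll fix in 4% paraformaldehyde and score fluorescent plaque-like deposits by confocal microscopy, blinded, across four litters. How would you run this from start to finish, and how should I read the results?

I'll follow the peptide first. Each slice receives 120 pmol, roughly 0.6 μg. Some will stick to tubes, settle or run off, but mixing one batch before every drop should equalise those losses. The rest can wash away, be degraded, sit inside cells or deposit. Fluorescein dims in acidic lysosomes and brightens after fixation, so engulfed peptide could pass for small plaques. Counterstaining should separate them.

Could the label itself create deposits? It can alter aggregation, but unlabelled amyloid-β 1–42 readily forms fibrils under these conditions, and both arms receive identical material. To mislead me, the dye would have to create the dependence on microglia, which seems unlikely.

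I'd culture slices on membrane inserts, apply clodronate or vehicle for 24 hours, wash thoroughly and start the four doses after day seven. I'd check Iba1 and neuronal survival at first dosing and at fixation, then collect matched confocal stacks, setting thresholds on PBS slices. I'd score deposit number and area outside microglia, confirm fibrils with a spectrally separate amyloid stain, and compare sisters within litters.

I expect few deposits with microglia present and clearly more after depletion. With comparable viability, that supports microglia restraining deposition of applied amyloid, though it doesn't distinguish degradation from sequestration.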